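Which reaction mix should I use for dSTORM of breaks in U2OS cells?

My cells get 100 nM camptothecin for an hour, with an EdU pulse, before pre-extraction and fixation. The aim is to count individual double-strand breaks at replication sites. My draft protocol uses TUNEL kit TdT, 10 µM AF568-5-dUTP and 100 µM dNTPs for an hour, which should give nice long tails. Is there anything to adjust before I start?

Accepted answer: Long tails help only if they contain dye. Yours may often have none, as the plentiful dNTPs probably outcompete the sluggish AF568 nucleotide, so real breaks go uncounted.

Raise AF568-5-dUTP to 50 µM, cut dNTPs to 10 µM in total, and extend the reaction to 12 hours at 37 °C in a light-tight humid chamber. Click the EdU afterwards.

The gain has not been quantified. Check it by bracketing time and dNTP concentration on matched camptothecin coverslips until net counts stop climbing, with minus-TdT background still low.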